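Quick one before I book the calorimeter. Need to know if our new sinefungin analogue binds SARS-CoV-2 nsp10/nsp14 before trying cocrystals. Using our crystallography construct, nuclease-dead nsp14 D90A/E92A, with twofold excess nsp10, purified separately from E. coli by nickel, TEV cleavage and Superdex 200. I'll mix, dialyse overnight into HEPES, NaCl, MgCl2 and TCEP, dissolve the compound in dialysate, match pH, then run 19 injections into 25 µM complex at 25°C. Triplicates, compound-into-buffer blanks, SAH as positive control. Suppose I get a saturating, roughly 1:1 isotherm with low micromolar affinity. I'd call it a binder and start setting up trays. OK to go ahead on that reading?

The calorimeter records any heat released or absorbed on injection, so let's picture a compound that doesn't bind. We would expect dilution and mixing heats that stay flat or drift gradually, and we would see much the same in the buffer blank. With the compound in dialysate and the pH matched, these are unlikely to produce a transition near one equivalent. Proton exchange with HEPES could alter the apparent enthalpy, but if it accompanies binding, it still reports binding.

Next we should ask whether the construct retains the relevant pocket. D90A and E92A disable the exonuclease site, whereas a sinefungin analogue should occupy the SAM pocket in the separate methyltransferase domain. SAH checks that this pocket is functional and available. Any cofactor carried over from E. coli would tend to weaken the apparent affinity or reduce the available sites, rather than create a convincing isotherm.

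The excess nsp10 deserves a look, because roughly 25 µM would be left over, and binding to that could also appear to be 1:1. However, nsp10 has no SAM pocket, and the compound would have to recognise only its free form to give that ratio. This is much less plausible than binding to nsp14. Incomplete complex formation is also a small concern, since the methyltransferase does not depend on nsp10.

Finally, the concentrations suit the question. An affinity of 1 to 5 µM puts the protein at roughly five to twenty-five times the dissociation constant, enough to define the curve and approximate stoichiometry. The result would not establish the binding pose or inhibition, but we need neither to justify trays, and we are testing the very construct we intend to crystallise.

I'm confident that the risk of a false binder is low given that result. Go ahead as planned, call it a binder and set up the trays.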